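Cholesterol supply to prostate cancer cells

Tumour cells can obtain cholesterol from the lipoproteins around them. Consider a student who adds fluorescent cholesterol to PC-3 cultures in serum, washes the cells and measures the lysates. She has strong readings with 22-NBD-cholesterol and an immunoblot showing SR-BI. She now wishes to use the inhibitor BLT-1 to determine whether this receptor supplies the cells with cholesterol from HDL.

A tracer can report lipoprotein delivery only if it travels with the lipoprotein. The NBD analogue barely associates with these particles, so it may miss SR-BI activity however often the assay is repeated. Micelle-fed Caco-2 cells illustrate the danger: BLT-1 spares their NBD signal but lowers 21-methylpyrenyl-cholesterol uptake by upwards of 60%.

Begin with the pyrene analogue or radiolabelled cholesterol. Compare delivery in serum, recombinant albumin and carrier-free medium, and suspect nonspecific entry if albumin mimics serum. Brightness is a poor guide, since even pyrene enters nonspecifically, and more strongly, without a carrier.

Next, pilot BLT-1 using labelled HDL and LDL. Expect delivery from HDL to fall by about half and delivery from LDL to hold steady. Base replication on the responsive tracer's effect and variance.

NBD qualifies as a passive comparator only after checks with carriers, ezetimibe and SR-BI or NPC1L1 knockdown. Its uptake can decline in mouse macrophages lacking SR-BI and in Caco-2 cells given concentrated ezetimibe. These expectations rest on limited evidence that differs among laboratories, so verify them in each cell line.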